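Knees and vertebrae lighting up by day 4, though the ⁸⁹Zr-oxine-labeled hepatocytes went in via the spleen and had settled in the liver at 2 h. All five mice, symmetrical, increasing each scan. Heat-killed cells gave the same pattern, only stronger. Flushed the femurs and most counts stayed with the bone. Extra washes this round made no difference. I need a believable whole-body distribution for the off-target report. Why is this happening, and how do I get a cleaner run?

This is almost certainly zirconium released from dying hepatocytes and binding bone mineral, as your killed-cell control and flushed femurs indicate. Most transplanted hepatocytes are cleared within two days, so washing can't help. Chelate the released metal so it is excreted before reaching bone, where it is hard to remove.

- With animal approval, give deferoxamine at 50 mg/kg intramuscularly 30 minutes before the cells, then three times daily until the last scan, alternating legs. Keep an unchelated group, and first check that your hepatocytes tolerate the drug and retain label in it.
- Reduce death by using Percoll-enriched cells above 85% viability and injecting slowly, promptly after labeling.
- Test your current activity per cell against a half and a quarter, checking survival and leakage in culture.
- If healthy cells leak, try ⁸⁹Zr-DFO-NCS surface labeling.

Some bone signal will remain, so measure that background using cell-free ⁸⁹Zr with and without deferoxamine. For the report, confirm the chelated scans by donor-specific qPCR on major organs, marrow and flushed bone, since engulfed debris can hold label. Report skeletal activity separately as released label if qPCR there is negative.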